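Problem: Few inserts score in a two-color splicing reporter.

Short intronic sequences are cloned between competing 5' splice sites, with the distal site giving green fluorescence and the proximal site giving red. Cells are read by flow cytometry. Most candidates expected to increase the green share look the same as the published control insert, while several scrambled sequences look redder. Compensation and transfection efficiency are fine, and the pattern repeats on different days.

The control may itself suppress the intron-proximal site. Inserts selected for lacking exonic enhancers and silencers can still contain intronic elements, so candidates resembling it could be just as active.

Check the control and its junctions against conserved intronic motif families. Even without a match, measure six to nine unrelated, screened, equal-length controls in triplicate, because some activity escapes screening. Calculate distal / (distal + proximal) from calibrated signals. Reclassify and document controls having both a motif and the predicted shift, then rescore against the average of the others. Until then, record the apparent negatives as unresolved.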